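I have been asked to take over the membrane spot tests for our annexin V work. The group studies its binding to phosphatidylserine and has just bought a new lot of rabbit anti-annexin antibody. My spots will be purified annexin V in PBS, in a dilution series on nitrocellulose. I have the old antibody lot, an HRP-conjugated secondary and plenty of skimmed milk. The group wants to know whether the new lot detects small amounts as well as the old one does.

The usual approach is to block the membrane and then add the probe, and its flaw appears when the spots are lipids. Blocking proteins that arrive first may cover the small head groups, so real binding can fade or vanish. That explanation is unproven, but in such an assay I would put the dried membrane straight into fresh blocker already containing the test protein.

Does that apply today? The project concerns phosphatidylserine, but what I am spotting is annexin V itself. There are no lipid head groups on this membrane to hide. An antibody will be recognizing an immobilized protein, much as it does on a western blot, so I will block first as usual.

1. I will prepare twofold dilutions of annexin V and spot 1 µL of each onto replicate strips, using the same tubes for every strip. Each will also get a buffer spot and an unrelated protein.
2. I will let the strips dry for about 30 minutes.
3. I will block them for one hour at room temperature in fresh 5% skimmed milk in PBS with 0.1% Tween 20.
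4. I will incubate half with the old lot and half with the new, at the same antibody concentration in blocking buffer, for one hour. One extra strip will receive no primary antibody.
5. I will wash them four times for 10 minutes each in PBS–Tween.
6. I will apply the secondary in blocking buffer for one hour and repeat the washes.
7. I will add chemiluminescent substrate and capture all the strips in one unsaturated exposure.

Then I will compare the lowest amount that each lot detects above background. If those amounts agree across replicates and the controls stay clean, I can report that the new lot is suitable for these spot tests.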